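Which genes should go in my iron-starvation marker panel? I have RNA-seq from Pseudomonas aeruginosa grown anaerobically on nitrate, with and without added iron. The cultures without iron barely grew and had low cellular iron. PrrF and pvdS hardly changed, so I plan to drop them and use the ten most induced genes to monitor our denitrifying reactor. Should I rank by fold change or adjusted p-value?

Either ranking may select markers of stalled growth. On nitrate, iron omission can arrest cells without triggering much starvation response, however low their iron content. Rebuild the comparison in medium containing 5 µM Fe(II) and 1 mM calcium, adding either buffer or 10 µM calprotectin, an Fe(II)-binding protein. This should permit growth and strongly induce PrrF and pvdS by about 8 hours. Results across labs are mixed, so verify induction and rising viable counts before sequencing. Then choose your markers, remembering that calprotectin binds other metals too.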